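A smear of labelled RNA can appear on nitrocellulose in a lane that ought to be blank. The membrane is meant to catch RNA crosslinked to protein and let the rest through, but some products, for unknown reasons, also keep RNA that was never crosslinked. Whenever binding is read from a support, the support's own catch gets counted too.

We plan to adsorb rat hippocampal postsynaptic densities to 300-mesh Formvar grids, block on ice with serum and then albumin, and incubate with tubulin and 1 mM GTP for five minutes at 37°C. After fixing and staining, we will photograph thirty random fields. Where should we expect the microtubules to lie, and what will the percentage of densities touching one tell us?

Here too, whatever stays on a solid is taken to be specifically bound, though the solid may have an affinity of its own.

| Role | RNA mapping | Grid assay |
|---|---|---|
| Support | Nitrocellulose | Formvar |
| Meant to stay | Crosslinked RNA | Microtubules on densities |
| May also stay | Free RNA | Microtubules on film |
| Overestimate | Bound signal | Contact percentage |

Expect that microtubules may lie across open film as well, touching some densities by accident and raising the percentage by an unknown amount.

The membrane case cannot tell you that temperature matters. Formvar blocked only on ice can remain sticky at 37°C, and prewarming in buffer supplies nothing to cover it. After the cold blocks, give 15 minutes at 37°C in 10% goat serum with 1:100 protease inhibitors, rinse, and only then add tubulin. A sample-free grid treated this way should be almost empty. If it is not, lengthen the warm block and retest before scoring.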